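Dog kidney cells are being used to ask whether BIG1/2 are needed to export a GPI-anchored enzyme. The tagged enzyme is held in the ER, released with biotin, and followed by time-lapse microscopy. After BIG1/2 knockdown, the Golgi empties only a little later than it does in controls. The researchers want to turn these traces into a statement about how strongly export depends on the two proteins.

Once arrival has ended, a simple model for Golgi cargo G is dG/dt = −(s + b)G. Here s represents sorted export and b represents escape in microtubule-dependent tubules. The measured time constant is therefore τ = 1/(s + b).

Knockdown can reduce s while b compensates. Since the trace reveals only their sum, a slight delay is compatible with a severe sorting defect.

Removing microtubules pushes b toward zero, so τ approaches 1/s. Run control and knockdown cells with and without 10 µM nocodazole, beginning four hours before release and continuing throughout. Verify that controls still export. Mask all stacks, image for two hours, check arrival separately, and fit F(t) = A·exp(−t/τ) + C from the peak. A ratio τ(knockdown)/τ(control) that grows in nocodazole suggests a bypass.

The model also predicts unsorted carriers, so look in untreated knockdown cells for tubules shared with a normally separate cargo.

Nocodazole may itself alter s, so the result cannot give BIG1/2's share of normal traffic. Support comes mostly from HeLa cells, making both checks necessary here.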